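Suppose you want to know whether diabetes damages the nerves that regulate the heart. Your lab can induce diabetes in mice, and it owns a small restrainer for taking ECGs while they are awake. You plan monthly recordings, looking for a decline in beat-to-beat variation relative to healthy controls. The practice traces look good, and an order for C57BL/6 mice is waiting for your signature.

First measure baseline variability in that very restrainer, and choose a strain with room to fall. Restrained C57BL/6 mice sit so low that even infarction barely registers. Their F1 hybrids with 129 mice start three to four times higher and can lose roughly 60–80% after infarction, although you must budget for about half dying in that model. Neither that fall nor that mortality can be assumed for diabetes, and laboratories disagree even about infarction. So record ten minutes from both backgrounds, and pick hybrids if you see a severalfold advantage yourself.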